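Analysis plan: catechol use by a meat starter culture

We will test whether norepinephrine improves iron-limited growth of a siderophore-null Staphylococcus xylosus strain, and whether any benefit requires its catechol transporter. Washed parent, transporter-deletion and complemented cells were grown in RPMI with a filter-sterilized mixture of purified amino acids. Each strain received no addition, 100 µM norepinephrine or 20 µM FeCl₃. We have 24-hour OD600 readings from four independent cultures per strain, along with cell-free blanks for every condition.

The analysis treats the wells with no addition as the ligand-free baseline. That assumption can fail when a medium contains casamino acids, because the hydrolysate can supply catechol-like iron carriers that feed the parent but not its transporter mutant. Here the amino acids are purified and the medium contains no hydrolysate. That source of carriers is absent, so we will use the ordinary baseline comparison with the data already collected.

1. Subtract the matching cell-free blank from every reading. Matching matters because catechols can develop color as they oxidize or bind iron.

2. Average any technical replicates, and treat each independent culture as one observation.

3. Review the routine controls. Poor growth without additions and good growth with FeCl₃ show that iron is limiting. If the mutant still trails the parent with excess iron, consider a separate growth defect before interpreting its response.

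4. For each culture, calculate gain = corrected OD with norepinephrine − corrected OD with no addition. Always use that strain's own baseline.

5. Plot the four gains for each strain with their mean. Estimate the difference in mean gain between parent and mutant, and between complemented strain and mutant, each with a 95% confidence interval.

6. Attribute the benefit to the transporter if the parent shows a gain that shrinks in the mutant and returns with complementation. If all three strains gain similarly, report that the benefit does not require this transporter under these conditions. If complementation fails to restore a lost gain, leave the cause unassigned.

The report will give the medium composition, the corrected readings and the gains. If norepinephrine does not help the parent although FeCl₃ does, we will report no detectable benefit at this concentration. No change of medium or additional supplement comparison is needed.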